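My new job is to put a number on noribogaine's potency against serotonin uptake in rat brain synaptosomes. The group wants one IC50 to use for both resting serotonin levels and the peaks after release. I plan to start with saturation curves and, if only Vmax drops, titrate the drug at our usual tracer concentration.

A steady KM wouldn't justify one number. With the human transporter in HEK293 cells, noribogaine leaves KM apparently untouched, yet gains about threefold in potency when serotonin is high through preincubation and uptake. Whether nerve terminals do this is an open question, so I need to check.

I'll measure uptake IC50 at one-twentieth of our KM and at five times KM. At each level, I'll preincubate for ten minutes with drug alone or with drug and serotonin. If all four values agree within tight intervals, I'll hand over one IC50 for that range. Otherwise, I'll report each with its conditions.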